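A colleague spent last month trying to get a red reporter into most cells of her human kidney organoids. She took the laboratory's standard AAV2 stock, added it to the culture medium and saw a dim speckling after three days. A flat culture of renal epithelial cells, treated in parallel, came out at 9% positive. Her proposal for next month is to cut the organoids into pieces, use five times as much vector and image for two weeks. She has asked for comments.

Cutting, dosing harder and waiting are the usual responses to a dim organoid, but all three retain a capsid that may suit these cells poorly. Her flat culture had no tissue barrier and still stayed mostly dark, so better access is unlikely to be enough.

She should test AAV6 first. In human renal cultures it can give nearly complete monolayer labelling and widespread organoid fluorescence within three days. Receptor use might explain the advantage, but that is untested, and the organoid evidence is sparse enough to need checking locally.

I recommend three groups: AAV6, AAV2 and no vector. Both vectors should carry her existing cassette and go into the medium at 100,000 genomes per cell, based on counts from spare cultures. The organoids should stay whole and floating. At 72 hours she should photograph them, dissociate some to count red cells among live singlets, and section others, because a glowing surface can conceal an unlabelled centre. Dose, size and timing are worth revisiting only if coverage remains inadequate with the better capsid.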